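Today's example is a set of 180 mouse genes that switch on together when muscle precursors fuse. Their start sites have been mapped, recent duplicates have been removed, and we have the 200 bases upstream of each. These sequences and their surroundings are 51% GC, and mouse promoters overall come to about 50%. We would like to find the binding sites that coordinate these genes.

Most of you would build a background from the surrounding DNA and run a motif finder once. Here, that is a sound choice.

Think about when it would let you down. If promoters are unusually rich in A and T, a model trained on them treats short AT-rich sites as unremarkable, and real ones can go unreported. That is when you also search against all the species' promoters, combine the lists, and deal with composition afterwards.

Now look at our numbers, 51% and 50%. These promoters have no unusual bias for a motif to hide in. The two models would expect much the same words, so a second search is unlikely to buy us much.

Go ahead, then, and train the background on a few kilobases around the start sites. Run MEME on the upstream windows and compare its motifs with known binding matrices. As always, see whether the sites are enriched, conserved and sensibly placed, and whether familiar muscle elements turn up, before you commit to experiments.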